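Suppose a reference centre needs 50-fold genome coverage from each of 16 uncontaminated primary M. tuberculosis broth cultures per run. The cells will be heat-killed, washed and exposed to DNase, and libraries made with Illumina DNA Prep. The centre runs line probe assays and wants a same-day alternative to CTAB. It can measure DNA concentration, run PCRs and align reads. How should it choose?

Ranking extracts by yield is customary, but coverage comes from mapped reads:

depth ≈ reads × fraction mapped × read length ÷ genome length.

First, then, a library must form. Xpert buffer extracts fail here despite high yields, which pncA PCR flags. Second, its reads must map, which PCR cannot promise. GenoLyse followed by ethanol precipitation and beads meets both conditions, mapping about four-fifths of reads, like CTAB, on limited evidence. Third, depth grows with read count, so compare depth per read. Sequence a few cultures both ways, including a low-yield one, and adopt GenoLyse if mapping and depth per read are comparable or better.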